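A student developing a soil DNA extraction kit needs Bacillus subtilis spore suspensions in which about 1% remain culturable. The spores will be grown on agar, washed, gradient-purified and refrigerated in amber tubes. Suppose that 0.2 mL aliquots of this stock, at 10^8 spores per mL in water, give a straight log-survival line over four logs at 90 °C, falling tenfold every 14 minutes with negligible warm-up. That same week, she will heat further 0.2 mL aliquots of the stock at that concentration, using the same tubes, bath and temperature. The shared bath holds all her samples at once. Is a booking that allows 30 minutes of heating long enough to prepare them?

Reaching 1% survival takes two decimal reductions, which at 14 minutes each is 28 minutes. The full 30 minutes would leave about 0.7%. The target lies well inside the four logs measured, so nothing is being extrapolated, and the issue is whether the calibration applies to the preparative run.

Spores can show an activation shoulder or a resistant tail, and either would undermine a calculation from the slope alone. The straight line excludes both to any extent that matters here. Resistance also varies with sporulation conditions and purification, but she is using the same stock, and clean spores refrigerated in water should change very little within a week. Concentration is unchanged, so there is no new reason to expect clumping.

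Heat transfer is equally well matched, with the same volume, tubes and bath, and negligible warm-up. Aliquots of 0.2 mL are a small thermal load, and they all fit at once, so no second round is needed. The two spare minutes are a narrow margin, but timing is forgiving: a minute either way gives roughly 0.85% to 1.2% survival. Loss of culturability need not mean DNA release, but culturability is what she has specified.

Yes, the booking is long enough. Heat the aliquots together at 90 °C for 28 minutes. I am confident that this will leave about 1% culturable.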